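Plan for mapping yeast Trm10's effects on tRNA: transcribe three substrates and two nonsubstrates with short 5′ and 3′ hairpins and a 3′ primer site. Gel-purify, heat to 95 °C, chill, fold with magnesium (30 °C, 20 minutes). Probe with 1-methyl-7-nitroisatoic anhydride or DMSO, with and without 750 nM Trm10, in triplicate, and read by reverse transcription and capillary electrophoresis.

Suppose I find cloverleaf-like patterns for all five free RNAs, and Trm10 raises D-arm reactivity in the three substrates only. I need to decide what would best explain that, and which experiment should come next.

Flanking hairpins work in acylation probing when the inserted RNA folds independently of them. Compact tRNA transcripts suit this design well, although an enzyme could still be obstructed by extended ends. To explain this result, however, the hairpins would have to leave five cloverleaf patterns intact while disturbing Trm10 in a way that happened to follow its known specificity. That is unlikely, particularly as Trm10 acts at G9 in the core, away from the extensions.

Methylation could also mislead, since m1G9 stops reverse transcriptase. No methyl donor is added, though, and any stop caused by co-purified cofactor would appear in the enzyme-containing DMSO control. It would not resemble a reagent-dependent rise across the D-arm.

The remaining question is occupancy, because an unbound nonsubstrate would also show no change. Trm10 can bind tRNAs that it does not methylate, so complete failure to bind is the less likely explanation, but occupancy at 750 nM need not be equal. Simple shielding by bound protein would generally lower reactivity, whereas a rise points to altered backbone conformation.

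The best explanation is that Trm10 locally loosens or rearranges the D-arm of its substrates, plausibly to reach the buried G9. The next experiment should be a Trm10 titration on all five constructs, measuring binding by gel shift or anisotropy alongside probing. If the nonsubstrates remain unchanged when equally occupied, discrimination occurs at a conformational step after binding. The hairpin constructs can be kept as they are.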